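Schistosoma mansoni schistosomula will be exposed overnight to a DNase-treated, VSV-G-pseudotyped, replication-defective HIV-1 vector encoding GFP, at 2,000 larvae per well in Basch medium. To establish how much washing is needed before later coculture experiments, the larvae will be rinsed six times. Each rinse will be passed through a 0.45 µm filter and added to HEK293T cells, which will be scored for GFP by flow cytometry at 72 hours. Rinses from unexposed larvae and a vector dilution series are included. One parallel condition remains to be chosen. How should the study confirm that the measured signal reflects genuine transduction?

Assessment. Green HEK293T cells could arise by several routes, and the remaining condition should address whichever is still open. Larvae or shed cells might contribute fluorescence, but the 0.45 µm filter excludes them, and rinses from unexposed larvae account for soluble parasite products and Basch medium. Residual production plasmid is also an unlikely source, given DNase treatment and the absence of a transfection reagent.

The particles themselves can carry GFP protein from the producer cells, and VSV-G vesicles can deliver it without any functional genome. Such fluorescence is usually dim and should largely have faded by 72 hours, but late rinses will be judged near background, where a little could count. The dilution series cannot separate the two signals because it contains the same material. Heating the vector would not separate them either, since destroying fusion prevents protein delivery along with transduction. Blocking reverse transcription leaves entry intact while preventing expression from the vector genome.

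An inhibitor would mislead if it lowered GFP for some other reason. Nevirapine acts directly on HIV-1 reverse transcriptase, needs no cellular activation, and at about 10 µM should have little effect on HEK293T growth, promoter activity or fluorescence. Standard packaging constructs encode a sensitive enzyme. Any action on schistosomula, including on their retention or release of particles, is irrelevant when the drug is given only to the indicator cells. Reverse transcriptases from parasite retroelements have no credible route into incoming vector cores to rescue them.

The parallel condition will therefore be a matched portion of each filtered rinse added to HEK293T cells with 10 µM nevirapine, present from shortly before inoculation until scoring. GFP that disappears with the drug will be counted as genuine transduction, and any that persists above the unexposed background as carryover. The washing requirement can then be read from the rinse at which the drug-sensitive signal becomes undetectable. There is good reason for confidence that this conventional control is sufficient for the question asked.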